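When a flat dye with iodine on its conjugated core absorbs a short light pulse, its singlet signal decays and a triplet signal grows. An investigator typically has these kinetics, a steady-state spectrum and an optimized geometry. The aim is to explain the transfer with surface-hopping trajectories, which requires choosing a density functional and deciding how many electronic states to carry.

Large spin–orbit coupling arises when two states differ in one orbital pair involving perpendicular p orbitals on the same iodine. Two ππ* states both use the out-of-plane orbital, so their coupling V is only a few cm⁻¹. An nπ* state uses the in-plane lone pair, giving hundreds or more.

Perturbation theory gives a mixing weight w ≈ (V/ΔE)². For illustration, V = 3 cm⁻¹ across 2,000 cm⁻¹ gives about 2 × 10⁻⁶, whereas 800 cm⁻¹ across 16,000 cm⁻¹ (2 eV) gives 2.5 × 10⁻³. The distant state mixes a thousand times more.

That excitation also moves charge from iodine to the core, so B3LYP, with little exact exchange, can lower it by over 1 eV despite fitting the spectrum. Halving ΔE quadruples w.

It follows that you should extend an ADC(2) reference through each iodine's singlet and triplet nπ* states and the lowest C–I σ* excitations. Match TDDFT states by character, reject functionals that badly underestimate either kind, and carry the strongly coupled states in the trajectories. This argument fixes mixing only, so compare trajectories to learn how crossing times change.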